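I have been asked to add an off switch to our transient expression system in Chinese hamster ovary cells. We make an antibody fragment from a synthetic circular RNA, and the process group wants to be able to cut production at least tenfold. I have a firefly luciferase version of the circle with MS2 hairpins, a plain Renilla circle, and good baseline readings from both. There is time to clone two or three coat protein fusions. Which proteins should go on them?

My instinct is YTHDF2, since it is known to promote circle decay. But I should expect only about 40% repression from it. That estimate applies to circles backspliced in cells, so it is a loose guide, but it is far from tenfold.

I was about to cross off CNOT7 and DCP1A because my RNA has no tail or cap. That would lose my best candidates, as either can remove over 90% of a synthetic circle's output when tethered. Enzymology is a poor guide here. CNOT7 represses even with its active site disabled, and I cannot count on DCP2, the real decapping enzyme, at all.

So I will fuse CNOT7 and DCP1A to coat protein and deliver each as capped, tailed mRNA with the RNase R-treated circles, at 6:1:1 effector to target to reference. At 48 hours I will divide firefly/Renilla by the same ratio for a Flag fusion, hoping for 0.1 or less. Renilla must hold steady, and a hairpin-free target must escape. The evidence is narrow, so hamster cells and the antibody circle each need their own check.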